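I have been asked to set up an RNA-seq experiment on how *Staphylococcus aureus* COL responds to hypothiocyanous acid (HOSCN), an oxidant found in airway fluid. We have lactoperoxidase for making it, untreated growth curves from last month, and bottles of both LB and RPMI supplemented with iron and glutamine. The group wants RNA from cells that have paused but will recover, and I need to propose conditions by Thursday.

The natural first move is to use RPMI, since it has little reduced thiol and rich broth ought to quench the oxidant. That would probably cost me a week. COL is actually more sensitive in LB, where about 135–250 µM stalls growth for one to two hours. In supplemented RPMI, even 250 µM does little, and my dilute enzymatic stock leaves little room to go higher.

So I will grow three LB cultures to OD540 0.5, split them, and add fresh, enzyme-free, quantified HOSCN at 0, 95, 135, 175 and 250 µM, matching volumes with buffer. Four hours of readings should show which delay outlasts a 30-minute harvest and still ends in recovery. I expect to settle near 175 µM. Before sequencing, I will confirm that *merA* is induced and that viable counts have not fallen below pretreatment counts.

The reason for the medium difference is unknown, and the evidence covers only COL. If the group prefers RPMI, I will first try my top dose in both media from one batch.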